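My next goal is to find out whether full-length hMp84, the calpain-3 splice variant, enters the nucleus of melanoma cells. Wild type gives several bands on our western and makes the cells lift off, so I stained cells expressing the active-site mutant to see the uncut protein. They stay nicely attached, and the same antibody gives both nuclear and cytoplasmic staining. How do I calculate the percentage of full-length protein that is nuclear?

Your staining cannot give that percentage, because the antibody also detects fragments. The mutation removes only self-cleavage. In melanoma cells, expect mutant hMp84 to be fragmented much like wild type, even though the cells stay healthy. Evidence for this is limited, so check by blotting both after direct denaturing lysis.

Then prepare nuclear and cytoplasmic fractions with protease inhibitors, verify their purity, and blot equal cell equivalents. Using only the 84 kDa band, calculate 100 × nuclear / (nuclear + cytoplasmic). Compare with the direct lysate for breakdown during fractionation, and report the result as the mutant's distribution.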